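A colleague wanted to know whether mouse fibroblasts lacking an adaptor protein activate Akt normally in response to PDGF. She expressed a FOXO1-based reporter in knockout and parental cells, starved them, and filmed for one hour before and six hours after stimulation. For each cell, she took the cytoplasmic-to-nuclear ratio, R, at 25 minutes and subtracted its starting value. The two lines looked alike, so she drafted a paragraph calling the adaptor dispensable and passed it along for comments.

The conclusion rests on a time point that may not report Akt alone. In starved MCF10A cells receiving EGF plus insulin, this kind of reporter is Akt-specific only after about an hour, probably because other kinases also promote early export. If fibroblasts behave similarly, that export could conceal a real defect. Subtracting the starting value leaves any such PDGF-triggered contribution intact.

The one-hour figure rests on a single cell line, construct and stimulus mixture, so she must establish her own boundary.

1. For each genotype, film unstimulated cells beside PDGF-treated cells preincubated with vehicle, MK2206 or ipatasertib. Titrate each inhibitor to the lowest concentration giving its full effect.
2. At every frame, divide the population median change from baseline under each inhibitor by the corresponding change under vehicle. This gives the inhibitor-resistant fraction. A short rise followed by a low trace is compatible with complete Akt blockade.
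3. Begin scoring only when that fraction remains close to zero for both drugs in both lines. This is the decision that matters most. In the meantime, she can reanalyze the existing movies from 90 minutes onward and label the result provisional.
4. Use one window for all cells, such as 90-360 minutes if the controls allow it. Take each cell's median R there and subtract its median over the 30-60 minutes preceding PDGF.
5. For any cell that divides, stop the trace about 75 minutes before R plunges at mitosis, since changing morphology distorts the ratio.
6. Confirm that drug-treated cells score around or below unstimulated cells, and that adding drug on the plateau brings R down.
7. Inspect for a ceiling, which could also make the genotypes look alike. If traces crowd together at the top, use less PDGF or film longer.

Should the adaptor's role in the opening minutes matter to her argument, an Akt or PRAS40 phosphorylation time course would address it.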